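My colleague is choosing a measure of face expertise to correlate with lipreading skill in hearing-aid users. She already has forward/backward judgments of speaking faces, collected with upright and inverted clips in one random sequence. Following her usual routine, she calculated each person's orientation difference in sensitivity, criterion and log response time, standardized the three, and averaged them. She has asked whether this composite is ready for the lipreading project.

Differences like these arise from both the faces and their presentation. In a mixed sequence, upright may become associated with "forward", while orientation switches may disproportionately delay inverted responses. Two of her three components could therefore reflect response association and switching costs, and so could any correlation with lipreading.

She can report the sensitivity difference, which tends to persist across designs, but should qualify the others and postpone the composite.

She first needs a control with one orientation per block, a break between blocks, and each order given to half the participants. It should use matched clips with blinks logged, balanced random playback directions, and responses after each clip ends. From the "forward" rates to forward (H) and backward (F) clips, she should recompute d′ = z(H) − z(F) and c = −[z(H) + z(F)]/2, with z the inverse cumulative normal, and check for order effects.

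Because this account remains tentative, she should ideally randomize people to equally long mixed and blocked versions and test the design-by-orientation interaction. Criterion and timing are candidates for her score only if their differences survive blocking.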